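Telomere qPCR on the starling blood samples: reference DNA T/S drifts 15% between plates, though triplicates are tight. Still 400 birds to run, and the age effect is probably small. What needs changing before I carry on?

Pause the birds briefly, because 15% could swamp your age effect, and tight triplicates only show precision within a plate.

1. Run the same 12 to 20 birds plus the reference on three plates. If everything shifts together, normalisation should remove most of the drift. If only the reference moves, suspect its storage or dilution.

2. Make single-use aliquots of one large reference pool, and use one lot of master mix and primers throughout. Keep DNA input and extraction method constant.

3. Examine telomere and control gene Cq values separately to find which drifts. Include a five-point dilution curve per plate, aiming for consistent efficiencies of about 90 to 110%. Try LinRegPCR for baseline and efficiency correction, and avoid edge wells if they read differently.

4. Put three to five control birds on every plate, and repeat plates where they disagree after normalisation.

5. Balance ages and extraction batches across plates, keep each bird's repeat samples together, and include plate as a random effect.

Carry on once between-plate repeatability is around 0.8 or better, rerunning some earlier samples to link the batches. If you can't get there, consider in-gel TRF on a subset, which also excludes the interstitial repeats that can dilute an age effect in birds.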